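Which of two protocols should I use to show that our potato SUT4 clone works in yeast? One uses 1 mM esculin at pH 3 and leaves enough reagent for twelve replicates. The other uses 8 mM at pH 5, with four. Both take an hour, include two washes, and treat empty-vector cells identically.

Leftover dye is the obvious worry, but your identically washed empty vector accounts for it.

What matters more is whose sensitivity each recipe was built around. An input adequate for a keen responder may draw nothing measurable from a duller one, however often you repeat it. Filaments suited to a rat's paw, for instance, often fail to make its chin flinch during feeding, though firmer ones do.

Your first recipe suits high-affinity SUT1, and could make you reject a sound clone.

Choose the second. Functional SUT4 can remain at empty-vector level in 1 mM esculin, probably through low occupancy, and it also prefers pH 5. Experience varies among labs, so check by including a few 1 mM wells at pH 5. At 8 mM, add 20 mM sucrose to parallel wells, with sorbitol as a control. Sucrose should remove almost half the uptake, and sorbitol little.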